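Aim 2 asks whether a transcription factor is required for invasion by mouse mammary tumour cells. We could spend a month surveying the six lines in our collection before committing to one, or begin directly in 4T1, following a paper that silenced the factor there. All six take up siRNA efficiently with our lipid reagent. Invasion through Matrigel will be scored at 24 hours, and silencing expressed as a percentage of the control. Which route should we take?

Review. Delivery is the usual objection to leaving a published line, but all six transfect well, so it needn't decide this. My concern is that the second route takes the presence of the target on trust. When a system is inherited from a paper and depletion is reported only as a percentage, nobody has to look at the starting amount. Losing most of a trace looks just like losing most of a plentiful transcript.

Human A549 cells illustrate the danger. They have a published KLF8 knockdown, yet carry almost no KLF8 mRNA when untreated, so siRNA there is unlikely to be informative. I don't know that your factor is scarce in 4T1. If it is, you could dismiss a real invasion gene or credit it with an off-target effect.

Take the first route, and make it a survey of abundance. Start with control samples from several unrelated RNA-seq studies of each line, since these weren't selected for a result about your gene. Express the factor in parts per million of the protein-coding total. Values consistently below one, with the housekeeping gene Tbp well detected, mean that it is probably unexpressed. Then examine your own stocks by raw qPCR Ct against Tbp, and with an antibody validated on positive and negative lysates. Write into the aim that silencing begins only in a line with clear expression, which may yet be 4T1.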